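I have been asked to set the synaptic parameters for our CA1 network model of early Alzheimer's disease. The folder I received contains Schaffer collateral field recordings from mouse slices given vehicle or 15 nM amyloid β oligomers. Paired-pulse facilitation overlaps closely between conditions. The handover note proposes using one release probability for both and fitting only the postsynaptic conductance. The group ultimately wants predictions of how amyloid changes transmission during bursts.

Release probability sets how fast my simulated terminals run out of vesicles, so a mistake here would spread into every burst prediction. Matching paired-pulse ratios (PPR) don't justify fixing it. Release can climb at this dose, and it can drop at doses near 400 nM.

How could the ratio miss that? If receptor desensitization normally cuts into the second response, prior desensitization by oligomers could bias PPR upward and conceal extra release. I shouldn't hard-code this mechanism either. It is unreplicated, and labs differ over whether desensitization lowers PPR to begin with. We have to check in our slices.

My first request is therefore pHluorin imaging or FM1-43 unloading at 15 nM against vehicle. Neither relies on postsynaptic receptors, so imaging will be my main constraint and take priority in any conflict.

My second request is a cyclothiazide series, weighted less because the drug can affect release and inhibition too.

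1. Both arms get 100 µM with equal solvent and exposure, while drug-free slices on the same schedule reveal drift.
2. We let responses settle for at least 10 minutes and inspect them for population spikes.
3. We sample baseline pairs across intervals including 25 and 50 ms, then resample 30 minutes after adding oligomers or vehicle, still in cyclothiazide.
4. I calculate mean slope two over mean slope one and compare the shifts between arms. Lower PPR plus a stronger first response favors increased release, and the converse favors reduced release.
5. Separate slices get cyclothiazide after treatment. I estimate bias as its effect on vehicle PPR minus its effect on oligomer PPR, testing the interaction itself. Masking needs a positive value and a rise in the controls.

Until those data arrive, I will simulate a range of release probabilities and state that the recordings leave this parameter unresolved.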